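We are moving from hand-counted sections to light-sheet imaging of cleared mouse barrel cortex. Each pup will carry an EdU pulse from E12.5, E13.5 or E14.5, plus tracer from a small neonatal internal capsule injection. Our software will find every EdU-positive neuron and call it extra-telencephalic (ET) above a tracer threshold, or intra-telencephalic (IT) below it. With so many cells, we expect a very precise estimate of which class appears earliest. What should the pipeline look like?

A quick run would report the E12.5 neurons as almost entirely IT, with narrow error bars and no evidence for that identity. Small capsule injections miss essentially all of this cohort, and imaging more cells cannot recover tracer they never took up. Callosal tracing misses them as well, so the software needs three outputs: ET, callosal IT and unclassified.

At postnatal day 5, fill the callosum with 0.5% fluorescent cholera toxin B subunit from the side opposite the imaged cortex. Put a second color into the capsule on the imaged side, and collect at day 10. The fill is workable, though it has not been shown to improve classification accuracy.

Check against ordinary sections that both colors survive your clearing. Drop poorly filled brains, expecting callosal signal in most upper-layer and layer 5A neurons and roughly 30% of layers 5B and 6. For each tracer and layer, count traced EdU-positive neurons in matched volumes and divide each date's count by the sum across dates.

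Estimate the order from those distributions, and have the software send every neuron below both thresholds to the unclassified bin.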